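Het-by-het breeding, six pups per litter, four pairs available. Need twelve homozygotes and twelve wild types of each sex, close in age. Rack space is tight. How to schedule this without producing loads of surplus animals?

I'd run staggered cohorts, with littermates tested at the same age and cohort as a block in the analysis. Each sex and genotype combination is one pup in eight, so four pairs yield about three of each per round. Four rounds (96 pups) only meet your target on average, so budget five or six, three to four weeks apart, and stop once filled.

For a single cohort, keep heterozygous daughters and mate about 22 to 24 in trios within one week. If homozygotes breed normally, separate homozygous and wild-type matings need only about ten litters, but sacrifice littermate controls and confound maternal effects.

Genotype by day 10 to 14 so that you only house the weanlings you need, and offer spare heterozygotes for breeding or pilots.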